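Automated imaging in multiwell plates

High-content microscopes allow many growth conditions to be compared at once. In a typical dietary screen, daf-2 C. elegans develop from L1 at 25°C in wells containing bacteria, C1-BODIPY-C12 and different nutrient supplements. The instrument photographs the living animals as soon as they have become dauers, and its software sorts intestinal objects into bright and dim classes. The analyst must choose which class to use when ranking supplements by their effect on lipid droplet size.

Include wells of daf-2; glo-4 animals, which have no gut granules, and image them at the same dauer age with the same dye and exposure. If the bright class remains, retain it for droplet sizing. If it is lost, it probably represented granules, and the screen needs a fixed stain.

Expect it to remain. Choosing only dim objects is tempting because granules dominate the signal in late non-dauer larvae, but bright objects in day 0 daf-2 dauers are chiefly droplets. Rejecting them would rank supplements after discarding most of the relevant signal.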